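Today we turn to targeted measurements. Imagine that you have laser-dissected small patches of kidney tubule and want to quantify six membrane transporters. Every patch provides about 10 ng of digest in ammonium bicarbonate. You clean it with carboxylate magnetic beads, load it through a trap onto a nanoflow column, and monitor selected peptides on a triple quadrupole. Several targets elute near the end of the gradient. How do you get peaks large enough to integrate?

You might lengthen the dwell time, but no detector setting retrieves peptides left behind in a tube. You might try SDS as a carrier, since the beads can clear 5% from a 250 ng sample. With only 10 ng, however, even 1% smears your peaks.

What you want, surprisingly, is polyethylene glycol, or PEG. Added ahead of clean-up, it can lift overall signal about a third above untreated digest, and it favours hydrophobic, late peptides like yours.

Take equal parts of PEG 200, 400, 600, 3000, 4000 and 8000, totalling 2% in water. Spike 0.75 µL into 14.25 µL of sample. Next come 6 µL of washed beads, both surface types equally at 50 µg/µL, and 399 µL acetonitrile. Mix, wait five minutes and magnetize for two. You wash twice with 500 µL acetonitrile, elute twice with 54 µL of 2% acetonitrile, and spin ten minutes at 20,000 × g. Concentrate and acidify the supernatant, including 0.001% PEG 20,000.

Keep that trap, because the benefit without one is unknown. The evidence is narrow, so check your own peak areas in triplicate at zero, 0.01 and 0.1% against untreated clean digest.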